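Give certain environmental bacteria a heavy dose of ultraviolet light, and you find hardly any extra mutants. Give them a small dose and you find plenty, probably because the heavy one kills the cells that you hoped to count.

Now take yeast engineered to destroy a chosen protein on command. A receptor brings that protein to the disposal machinery, yet a glut of receptor can leave more of it behind, possibly by occupying the two partners separately. The mechanisms differ, but both processes have a best setting that you can overshoot.

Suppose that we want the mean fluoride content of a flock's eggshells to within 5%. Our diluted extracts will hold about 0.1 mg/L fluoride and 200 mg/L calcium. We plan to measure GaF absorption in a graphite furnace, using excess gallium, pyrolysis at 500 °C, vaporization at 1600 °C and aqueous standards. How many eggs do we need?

Before counting eggs, notice that we too are forcing a step, and force can feed a competing process. Heat is our ultraviolet dose or our receptor, and GaF is our useful output. As it happens, this much calcium lowers recovery by about a fifth at 1600 °C, probably because it atomizes and captures fluorine as CaF. More eggs would only tighten our confidence around a low answer.

So vaporize just hot enough to form GaF efficiently. Scan standards and an extract from 1000 to 1600 °C, and work just above the signal maximum, typically at 1300 °C, where this calcium level is harmless. Confirm recovery with and without calcium. Then estimate the percentage standard deviation between eggs at that temperature, double it, divide by five and square the result. That is roughly your sample size for 95% confidence.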